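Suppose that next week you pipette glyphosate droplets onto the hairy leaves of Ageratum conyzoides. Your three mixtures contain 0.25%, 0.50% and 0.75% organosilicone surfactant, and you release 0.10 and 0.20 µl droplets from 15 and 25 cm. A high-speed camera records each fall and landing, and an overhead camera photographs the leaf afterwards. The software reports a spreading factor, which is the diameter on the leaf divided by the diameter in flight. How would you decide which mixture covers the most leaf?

You will be tempted to take the highest factor. But with pipetted glyphosate on this leaf, going from 0.25% to 0.75% surfactant lowers the factor while adding roughly a tenth to a third to the final wetted area. You would throw away the mixture that covers more.

Why? Some droplets carry air bubbles, especially large droplets rich in surfactant. Air makes a droplet wider without adding liquid, and you are dividing by that width. This is probably what reverses the ranking.

So begin by filming about 20 droplets each of the weakest and strongest mixtures at 0.20 µl and 25 cm. Use the greatest height because the weak mixture shows bubbles mainly in its fastest droplets. Look inside each droplet before it lands. Then compare its diameter with the one its liquid volume V predicts, (6V/π)^(1/3), which here is 0.726 mm.

If you see no bubbles and the diameters agree, keep the ordinary factor for describing impact. If you see none and the diameters disagree, check your image scale and weigh a batch to verify the delivered volume.

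If you do see bubbles, first try leaving those droplets out or dispensing differently, and compare again at a volume confirmed by weighing. Should you need a ratio, try dividing by the calculated diameter, remembering that this corrects only the denominator. And if your real spray carries bubbles too, keep those droplets and report area per liquid volume.

Now outline the footprints in your overhead photographs and measure their areas. You still needed the films, because switching to area is not a proven cure: a bubbly droplet can land as a film and burst widely, which could flatter the frothiest mixture.

With the bubbles accounted for, choose the mixture that wets the largest area at the same liquid volume, release height and time after settling.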